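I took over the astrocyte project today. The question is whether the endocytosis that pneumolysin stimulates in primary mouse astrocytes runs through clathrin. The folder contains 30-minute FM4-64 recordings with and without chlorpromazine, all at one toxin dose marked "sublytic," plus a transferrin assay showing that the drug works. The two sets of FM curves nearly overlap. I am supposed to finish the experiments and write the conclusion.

Overlapping curves tempt me to write "clathrin-independent," but "sublytic" describes the toxin alone. Chlorpromazine can block this uptake at a low pneumolysin dose, yet increase cytotoxicity and stop blocking at higher ones. Leakage or repair might supply the extra signal. The evidence is thin and the mechanism unsettled, and a transferrin assay without toxin cannot tell me whether it happened here.

First, I will titrate the toxin in our own astrocytes, going well below the inherited dose, since hemolytic units transfer poorly between cell types. Every dose gets parallel vehicle, drug, toxin and drug-plus-toxin wells.

Second, and most important, I will count propidium iodide-positive cells and divide by total cells for all four groups during those 30 minutes. Its emission overlaps with FM4-64, so I will use identically treated sister wells.

Third, I will accept only doses with clear stimulation, permeabilization below about 5% and no increase caused by chlorpromazine. If the drug sensitizes the cells, I will go lower and compare at matched cytotoxicity. If stimulation vanishes before the extra damage does, I need another inhibitor.

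Fourth, I will compute R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. Drug-only wells provide the denominator for drug plus toxin. I will compare areas under R(t) within each experiment.

Fifth, I will reconfirm drug activity and try dynasore and potassium depletion, each with its own damage counts. Calcium removal would be a poor shortcut because it also increases lysis.

If the block disappears only as injury rises, I will exclude those doses from the route assignment. Inhibition in intact cells would be compatible with clathrin involvement without proving it, while independence would require several validated treatments to fail across doses. Either answer concerns bulk membrane, and entry of pneumolysin itself needs a separate assay. Today I can write only that chlorpromazine did not reduce uptake at one dose.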